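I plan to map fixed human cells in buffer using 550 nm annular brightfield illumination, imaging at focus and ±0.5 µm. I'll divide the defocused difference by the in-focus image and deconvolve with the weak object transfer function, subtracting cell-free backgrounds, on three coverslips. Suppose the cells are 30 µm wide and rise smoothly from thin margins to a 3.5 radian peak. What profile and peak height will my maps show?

Let's start with what the light does in crossing this cell. A 3.5 radian delay is well beyond the usual weak-phase assumption, so we might expect a linear inversion to flatten the peak. But with a small symmetric defocus and division by the in-focus image, we are close to a transport-of-intensity measurement. What must be small is the phase variation across the little neighbourhood contributing to each image point.

We climb 3.5 radians over 15 µm, so the steepest slope is roughly 0.4 radians per micrometre. That deflects light by about 2 degrees, moving it only some 15 nm over our defocus. The curvature gives intensity changes of order a percent. Serious nonlinearity would need much steeper edges, or an annulus so thin and close to the pupil edge that this deflection clips much of it. Smooth cells with thin margins are a favourable case.

Next, we ask what the preparation adds. Fixation can shrink cells or extract material, and the buffer sets the refractive contrast, but our 3.5 radians already describes the fixed cell in that buffer. Flat coverslips add a uniform delay, and background subtraction removes stationary illumination structure. We just need to keep the buffer from drying and choose background beyond the thin margins.

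Finally, broad features transfer weakly, so heavy regularisation could lower the dome and leave a negative moat. It would have to suppress periods of roughly 30 to 60 µm to do so. Our signal is strong, and the annulus generally helps low-frequency transfer, so that much filtering should be unnecessary.

We should therefore see smooth, single-peaked domes about 30 µm wide, falling to background at the margins and peaking near 3.5 radians, or about 0.31 µm of optical path difference. We expect no wrapping at π, central hollow or saturation.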